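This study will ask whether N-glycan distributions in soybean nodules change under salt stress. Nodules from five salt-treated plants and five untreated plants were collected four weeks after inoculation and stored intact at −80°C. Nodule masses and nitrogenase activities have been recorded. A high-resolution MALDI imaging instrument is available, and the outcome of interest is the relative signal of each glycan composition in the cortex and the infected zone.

**Tissue will be formalin-fixed and paraffin-embedded.** Cutting the frozen stock directly would save days but risks leaving nothing to annotate in either group. The suspected causes are loss of uncrosslinked glycoproteins and poor access to their glycans. Nodules intended for lipids or metabolites will stay frozen.

**Processing will be identical across groups.** A 24-hour fixation in 10% formalin will precede a 30-minute rinse in cold running water and one hour each in 70% and 80% ethanol. Paired baths of 60 and 90 minutes will follow for each of 95% ethanol, absolute ethanol, xylene and 60°C paraffin. After embedding, 7 µm sections from both treatments will share each indium tin oxide slide. Slides will be heated for one hour at 60°C, dewaxed twice for three minutes in xylene, and rehydrated through graded ethanol to water.

**Slides will remain acidic for digestion.** After 30 minutes of steaming in citraconic buffer near pH 3, they will be desiccated immediately. We will omit the conventional water exchange because PNGase H+ is most active near pH 2.6. The enzyme will be sprayed at about 100 U/mL and 25 µL/min for 15 passes, followed by two humid hours at 37°C. We will then spray CHCA (7 mg/mL in 50% acetonitrile with 0.1% trifluoroacetic acid) and record positive-mode images at 50 µm.

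**A pilot will decide whether we proceed.** The preparation has limited support and may not transfer, given mixed findings across laboratories. We will assign sodium adducts within 3 ppm and reject sialylated matches, plain hexose oligomers and off-tissue features. The pilot must show xylosylated and core-fucosylated compositions, with signal absent from cracks. A count near zero will prompt checks of fixation, retrieval and acidity before any biological interpretation.

**Plants will be the replicates.** We will average each composition's relative signal by zone within each plant and compare treatments on those values.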